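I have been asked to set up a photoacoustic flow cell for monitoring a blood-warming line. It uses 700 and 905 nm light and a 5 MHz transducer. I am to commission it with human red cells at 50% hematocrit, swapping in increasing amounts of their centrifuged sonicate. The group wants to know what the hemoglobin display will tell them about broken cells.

In concentrated human suspensions, spun lysate lowers apparent hemoglobin roughly one for one, up to 30% replacement. I should expect my display to follow intact cells, giving the lysate fraction as 1 − T/T0, the reading T being compared with its unlysed baseline T0. But spinning might remove hemoglobin, and the warmer removes none. So I'll first compare 30% unspun freeze-thaw lysate with intact suspension at assay-confirmed equal hemoglobin, checking that saline dilution clearly lowers the signal. If lysate lowers it too, I'll try unspun standards and validate them against free hemoglobin. Otherwise, I'll measure lysis in the supernatant.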